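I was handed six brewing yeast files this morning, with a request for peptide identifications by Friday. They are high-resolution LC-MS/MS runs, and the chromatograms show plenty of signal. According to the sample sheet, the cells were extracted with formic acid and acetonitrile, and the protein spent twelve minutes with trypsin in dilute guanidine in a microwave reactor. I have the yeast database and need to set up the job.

Twelve hot minutes in guanidine is what catches my eye. Trypsin may have skipped most of its sites, yet my template permits only two missed cleavages. If I use it, I will get a believable list of short peptides with no sign of the longer ones it never considered.

So I need the raw precursor masses first, unassigned spectra included. I will make a histogram of M = z × (m/z − 1.0073). If something like half exceed 3,000 Da, this is far from an ordinary digest.

My starting limit will be five, with masses up to about 6,000 Da and enough room in length and charge. For similar bacterial preparations, that can more than double the peptide count. I cannot assume the same for yeast, so I will search two files at every limit from two to five, keeping 1% false discovery rate and everything else unchanged. If counts keep growing, I will extend the series. All six files then get the lowest limit where growth levels off.

Before sending anything, I should check the new matches for extra uncut sites, separation from decoys and correctly assigned charges.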